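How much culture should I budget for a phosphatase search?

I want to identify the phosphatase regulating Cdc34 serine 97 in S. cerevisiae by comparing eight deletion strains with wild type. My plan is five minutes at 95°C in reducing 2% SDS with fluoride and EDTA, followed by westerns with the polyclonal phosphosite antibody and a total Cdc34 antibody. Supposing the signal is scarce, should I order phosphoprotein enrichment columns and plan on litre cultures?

Change the extraction before buying anything. Your protocol leaves this site undetectable with that antibody, inhibitors included, whereas glass-bead lysates give a band with no enrichment. You could mistake nine blank lanes for a rare modification.

Spin ordinary cultures down at 4°C and freeze immediately in liquid nitrogen. After a water wash, suspend each pellet in 300 µl of lysis buffer (50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, protease inhibitors). About three one-minute beatings with 0.5 mm acid-washed glass beads should reach the target of roughly 5 µg/µl. Load about 50 µg in Laemmli buffer and skip the heat block: if heating is what erases the signal, boiling now could undo your work.

Check specificity, for example with excess unphosphorylated Cdc34, a viable strain lacking the site and a truncation that shifts the band. Then compare phospho-to-total ratios with wild type. Leave the columns off the order, and follow up the deletions that consistently raise that ratio in bead lysates.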